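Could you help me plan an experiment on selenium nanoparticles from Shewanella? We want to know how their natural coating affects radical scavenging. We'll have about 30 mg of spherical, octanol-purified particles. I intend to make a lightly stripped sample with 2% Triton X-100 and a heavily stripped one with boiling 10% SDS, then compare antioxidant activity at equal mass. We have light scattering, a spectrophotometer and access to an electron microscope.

Those washes may change aggregation as well as coating, which would confuse your activity comparison. Triton takes away less cap but can aggregate particles more than boiling SDS. For SDS, laboratories disagree, and the reason is unknown. Even with a single strain, diameter may stay statistically unchanged or rise in steps as cap is removed, by roughly half after 30 minutes of boiling. Establish both properties for your batch.

1. **Make four portions.** Leave one untreated. Treat the others with water, 2% Triton (27°C, 20 minutes) or 10% SDS (100°C, 30 minutes), followed by two identical water washes.

2. **Measure aggregation.** Record diameter, polydispersity and zeta potential in water. Take all three, because SDS usually weakens the negative zeta potential even when diameter holds. Confirm clusters across several electron microscope fields.

3. **Remove detached material.** Spin the aliquots for composition at 16,000 g for 20 minutes and resuspend in water. Allow 0.3–0.6 mg per assay sample.

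4. **Assay carbohydrate.** Use phenol-sulfuric acid directly on particles and read at 490 nm. Add chemically made selenium nanoparticles to the sugar standards to match each sample's background.

5. **Assay protein.** Spot particles on paper, rinse in methanol, stain with Coomassie and destain. Read the eluted dye at 595 nm against albumin.

6. **Assay lipid.** Extract with 2:1 chloroform:methanol and run sulfo-phospho-vanillin at 540 nm against oleic acid. Saturated fatty acids go undetected, so this understates the total. Report all three components per milligram of dry particles.

7. **Choose the samples.** If the water portion grows, try changing pelleting and resuspension before anything else. If a detergent further worsens any scattering reading, adjust it or leave it out.

Then run your scavenging assay on portions that differ in measured coating but remain similarly dispersed. Report any activity difference in an aggregated portion as accompanying both changes.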